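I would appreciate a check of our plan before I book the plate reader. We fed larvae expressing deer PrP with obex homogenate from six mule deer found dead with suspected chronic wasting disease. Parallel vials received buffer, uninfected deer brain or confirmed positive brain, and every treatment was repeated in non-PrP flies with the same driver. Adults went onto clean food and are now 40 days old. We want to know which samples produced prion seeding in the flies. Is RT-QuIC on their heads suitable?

Yes, it is. Fly RT-QuIC gives misleading negatives when larvae have eaten blood or a blood fraction, which can impair climbing and survival without detectable seeding. Your larvae ate obex, which is brain tissue, and infected brain does produce seeding in these flies. Go ahead as planned.

1. Collect all groups at the same age. Keep replicate vials separate, and code the tubes so that the operator does not know their treatments.
2. Freeze the flies and remove their heads, using clean disposable tools for each group. Handle negative controls first, and follow your laboratory's prion containment procedures throughout.
3. Homogenize equal numbers of heads in equal volumes, and prepare the dilutions specified in your established RT-QuIC protocol.
4. Load replicate wells for each pool. Put unseeded reactions and a known positive seed on every plate, alongside heads from your control treatments.
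5. Fix the fluorescence threshold, cutoff time and required number of positive wells before starting. Then run the plate and record how many wells cross the threshold, and when.
6. Read the controls first. PrP flies given confirmed positive brain should seed, while those given buffer or uninfected brain should not. Resolve any failure and repeat before interpreting the unknowns.
7. Compare the genotypes for each deer. Seeding in PrP flies with none in non-PrP flies supports propagation in the fly. A signal in both suggests leftover inoculum or contamination and needs investigation.
8. Retest borderline pools, then report each sample as seeding detected or not detected.

A negative means that seeding was below the assay's limit, which can happen with very dilute brain material, so base each deer's official diagnosis on standard tests of its own tissue. For your question about seeding in brain-fed flies, head RT-QuIC is the direct measurement, and you need no additional climbing experiment.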